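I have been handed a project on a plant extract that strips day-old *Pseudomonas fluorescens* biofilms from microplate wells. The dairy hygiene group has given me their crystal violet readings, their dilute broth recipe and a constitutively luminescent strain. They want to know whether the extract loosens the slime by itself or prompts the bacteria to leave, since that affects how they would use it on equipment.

These cells are already established in a biofilm, so switching them off may be difficult. I need them inactive, attached and able to recover. Sodium azide is a candidate, but our 0.05% preservative recipe could leave them responsive, and I would then wrongly credit any removal to direct matrix attack.

Established *Salmonella* biofilms in dilute broth can need about 6% (w/v) for 2 hours. That figure has a narrow basis, so I must find my own.

First I will replace spent broth with broth containing 0.5–10% azide, keeping some wells azide-free, and read luminescence every 15 minutes overnight. I want the lowest dose and shortest exposure that reach background and stay there for the whole assay. Making 6% takes 0.60 g brought to 10 mL. That could kill someone, so I will weigh it in the hood and collect the waste separately.

After pretreating, I will set up extract and vehicle, each with and without azide. The azide pair must stay at full strength because inhibition reverses. The other pair tells me whether the response comes back. I will sample at 2 and 4 hours, while a parallel plate confirms that the arrested wells stay dark with extract present.

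Then I will wash out the azide before any acid is added, stain with crystal violet and subtract blanks. Percent remaining is 100 × extract absorbance / matched vehicle absorbance. Azide alone must leave the biomass in place.

If removal stops in azide and returns after washout, the extract probably needs active cells. Removal from dark wells suggests that it does not. If neither pair responds, I cannot conclude anything until I check viability and retest the extract on unexposed biofilms.

I will add viable counts, since light is only a proxy for ATP, and equimolar sodium chloride to check salt stress. I should also warn the group that naturally dormant cells may behave differently.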